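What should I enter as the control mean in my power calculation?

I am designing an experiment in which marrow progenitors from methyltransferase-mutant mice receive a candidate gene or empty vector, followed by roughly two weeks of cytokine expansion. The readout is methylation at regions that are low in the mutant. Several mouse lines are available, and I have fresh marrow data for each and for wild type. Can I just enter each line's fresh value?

For some lines, that would give you too large an effect and too few replicates. Cells with functional DNMT3A partly remethylate during expansion even with empty vector, probably because they keep expressing plenty of the enzyme.

Sort your lines by genotype first. Dnmt3a-null controls should stay near their fresh value. Dnmt3b-null controls should climb, and so should Dnmt3a R878H/+ controls, since the dominant-negative protein leaves some activity.

For those that climb, enter C = M + f(W − M). Here M and W are your fresh mutant and wild-type means, and f is the share of the gap closed by culture. Get f from a full-length empty-vector pilot, because the evidence comes from few replicates in one culture system. Failing that, 0.25 to 0.5 is a working guess, and you should power for 0.5.

For illustration, fresh means of 45% and 85% would then put the control at 65%. Your largest likely effect falls from 40 points to 20, requiring about fourfold more samples at equal variance. When the data arrive, judge the candidate against the measured control from the same harvest.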